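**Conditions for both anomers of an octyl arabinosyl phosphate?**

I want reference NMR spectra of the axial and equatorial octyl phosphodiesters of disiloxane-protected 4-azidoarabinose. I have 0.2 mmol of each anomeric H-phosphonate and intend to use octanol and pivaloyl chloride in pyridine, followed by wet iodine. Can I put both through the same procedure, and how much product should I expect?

**Best answer**

One procedure will serve, but run it in 2,6-lutidine. With your axial anomer, pyridine can end up on the anomeric carbon, making an N-glycosyl pyridinium salt a major by-product. Lutidine's hindered nitrogen is far less nucleophilic.

Dissolve each 0.2 mmol portion in 4.8 mL of dry lutidine with 0.8 mmol of octanol, and add 0.9 mmol of pivaloyl chloride. Follow the coupling by ³¹P NMR at room temperature, allowing a day or sometimes two. Then oxidise for an hour at 0 °C with 0.3 mmol of iodine in 50:1 lutidine/water, so that neither stage contains pyridine.

*Is that sure to work?*

You can rely on both anomers giving diester, typically in 30–40% yield, or 0.06–0.08 mmol each. It isn't established that this beats the yield in pyridine, or that the equatorial anomer forms the adduct. To compare yields, you would take a split batch to completion in each base and measure diester before extraction by quantitative ³¹P NMR against an internal standard. For reference spectra you will have ample material, so make both in lutidine.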